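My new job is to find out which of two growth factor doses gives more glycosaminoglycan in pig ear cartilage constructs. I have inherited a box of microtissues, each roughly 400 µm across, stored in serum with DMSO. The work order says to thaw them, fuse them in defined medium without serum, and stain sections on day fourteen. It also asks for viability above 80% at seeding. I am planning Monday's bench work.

That viability threshold will not protect my comparison. With evenly spread cells, losing the outer 10 µm of a 200 µm radius leaves (190/200)³, or about 86%, alive. I could pass the check with every fusing surface dead.

Dropping the thawed tissue into defined medium risks just that, presumably because the osmotic pull of the surrounding protein vanishes abruptly. The dead cells seem to stay trapped, leaving persistent seams low in glycosaminoglycan. Both doses could then look poor because of my handling.

So I will take the DMSO away first and the protein afterwards. After thawing at 37 °C, I will wash each 1 mL in 10 mL of warm, DMSO-free medium with 90% serum. Five minutes in 50% serum and five in 10% follow, before washing and resuspending in defined medium. Fusion will be at 2% oxygen, since 20% also gives pale joints.

Support for this is limited, and I cannot assume pig cells behave identically. I will first check surfaces by confocal live/dead imaging after stepped and direct thaws, alongside unfrozen tissue.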